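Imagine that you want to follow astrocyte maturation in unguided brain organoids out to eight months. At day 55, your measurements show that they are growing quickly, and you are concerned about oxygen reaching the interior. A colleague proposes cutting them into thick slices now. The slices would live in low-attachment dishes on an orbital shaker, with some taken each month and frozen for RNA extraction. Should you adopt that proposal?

Yes, you should. Ask what the tissue has to do after it is cut. If it had to grip coated glass and send out processes, days or weeks of floating could spoil the experiment. For that purpose, you would tolerate a dead core and section just a few hours before plating.

Our slices, however, go from the shaker to the freezer. They never have to adhere to anything, so reduced stickiness costs us nothing. Leaving the organoids whole does have a cost, because an oxygen-starved interior adds stress responses and cell loss to the expression changes we want to follow.

So slice early, as your colleague suggests. Embed the organoids in low-melt agarose, section them in cold, sterile buffer, and return the slices to suspension. You have now shortened the distance that oxygen and nutrients must travel. Use one thickness and one feeding schedule throughout, and harvest at matched ages. As the months pass, examine a few slices for cell death, since growing tissue can thicken enough to need cutting again.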